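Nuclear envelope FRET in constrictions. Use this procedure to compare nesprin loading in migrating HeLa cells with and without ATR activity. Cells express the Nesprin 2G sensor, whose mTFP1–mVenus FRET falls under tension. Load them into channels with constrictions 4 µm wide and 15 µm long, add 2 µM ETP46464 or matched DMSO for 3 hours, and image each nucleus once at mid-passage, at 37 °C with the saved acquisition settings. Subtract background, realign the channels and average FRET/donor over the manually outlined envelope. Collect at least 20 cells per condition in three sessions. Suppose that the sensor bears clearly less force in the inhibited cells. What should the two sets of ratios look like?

The ETP46464-treated cells should have higher FRET/donor ratios than the DMSO controls. Expect two distributions that may overlap from cell to cell, with the inhibited set shifted upward.

The direction follows from how the sensor works. An elastic linker separates mTFP1 from mVenus. When the cytoskeleton pulls on the nesprin, the linker extends, the fluorophores move apart and energy transfer falls. With less force, the linker shortens, so sensitised mVenus emission rises and mTFP1 emission falls. Both changes increase FRET/donor.

The ratio is not corrected for spectral bleed-through, so it is worth asking whether that could obscure the difference. Donor emission leaking into the FRET channel adds an essentially constant offset to the ratio. Direct excitation of the acceptor scales with the amount of sensor, as does the donor signal, because each molecule carries one of each fluorophore. With the same construct and acquisition settings in both groups, these contributions alter the absolute values but do not reverse their order. Imaging each nucleus once also keeps photobleaching low, and measuring at mid-passage in identical constrictions compares the nuclei at the same stage of deformation.

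Plot one envelope-averaged value per cell, mark the session means, and compare inhibitor with DMSO within each session. The size of the shift depends on the microscope and on how much of the sensor's working range is involved, so there is no universal target ratio, and the values should be reported as a relative FRET index. Converting them to piconewtons would require a calibration.

A consistently higher ratio in the inhibited cells is the expected result, and it indicates lower nesprin tension during passage through the constriction when ATR is inhibited.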